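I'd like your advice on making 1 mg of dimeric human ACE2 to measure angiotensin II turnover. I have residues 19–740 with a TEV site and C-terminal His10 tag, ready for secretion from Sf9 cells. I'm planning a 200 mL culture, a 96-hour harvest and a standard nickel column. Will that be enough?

No. This enzyme cuts off its own His tag during culture, so much of the secreted protein will miss the column. The high-yield solution, T371W, obstructs the pocket you want to study.

Keep wild type and add 1 mM EDTA at infection. Capture it on EDTA-resistant nickel resin and store it in 100 µM EDTA. Before measuring turnover, dilute the EDTA to 1 µM and incubate with 10 µM zinc chloride for 30 minutes at room temperature. You will get 1 mg/L or less, so grow at least a litre, and preferably two.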